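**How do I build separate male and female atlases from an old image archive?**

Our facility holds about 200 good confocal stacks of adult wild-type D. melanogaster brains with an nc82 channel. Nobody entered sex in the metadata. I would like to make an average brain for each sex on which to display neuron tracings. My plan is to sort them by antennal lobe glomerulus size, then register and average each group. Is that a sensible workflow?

**Best answer:** Change the sorting step. Glomeruli may get you only about 85% correct, so each atlas would include brains of the other sex, diluting the differences you want to display.

Much stronger cues sit in the protocerebrum. They cut across traditional compartments, which is why it took registration to discover them, but they are plain in raw slices. Scroll to the mushroom body peduncle and examine the ring of neuropil around it, which is fuller in males. Next, look above the central complex for a thicker arch, and follow it outward to a bulkier junction with the ring. Males also have a larger pars intercerebralis region at the dorsal midline. Let DA1 serve only as support.

Train on brains of known sex, viewed side by side at equal depths, and then have a colleague code a fresh set for you. You should make almost no mistakes, although that expectation comes from a single lab, so do take the test. Once you pass, sort the archive, set aside brains with dorsal tears or patchy staining, and build your two averages.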